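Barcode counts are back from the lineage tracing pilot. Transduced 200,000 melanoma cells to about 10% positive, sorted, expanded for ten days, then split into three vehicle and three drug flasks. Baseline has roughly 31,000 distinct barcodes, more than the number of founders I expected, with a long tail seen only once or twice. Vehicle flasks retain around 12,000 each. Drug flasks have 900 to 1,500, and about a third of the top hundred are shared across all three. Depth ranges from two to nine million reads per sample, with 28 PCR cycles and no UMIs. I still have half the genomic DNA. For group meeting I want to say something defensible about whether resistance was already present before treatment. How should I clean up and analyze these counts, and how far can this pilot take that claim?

Your pilot suggests a heritable predisposition to survive the drug, provided the shared winners weren't simply the largest starting clones. The excess over roughly 20,000 expected founders is probably mostly PCR and sequencing error.

1. Filter reads for quality, barcode length and correct flanks. Cluster all samples together with Starcode or similar, merging rare variants into much more abundant neighbors within one or two edits. Use a library whitelist if available.

2. Set a threshold at the trough in the baseline log-count histogram, and check that your conclusions survive halving or doubling it. Flag barcodes abundant after treatment but absent at baseline, since they may be real, rare clones.

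3. Downsample to two million reads to compare barcode richness, which depends on depth. Use full counts, normalized for depth, to calculate each drug flask's enrichment over vehicle.

4. Define hits as, say, tenfold enriched with at least 100 reads, and count those recurring in all three flasks.

5. Compare that overlap with simulations in which cells survive at random, in proportion to baseline abundance, matching each flask's surviving barcode number and allowing variable outgrowth. Overlap well above this expectation is your key evidence. Check representation too, since a clone with only a few cells at the split may have missed a flask.

Use part of the remaining DNA for duplicate PCRs, ideally with UMIs and fewer cycles, to measure technical noise. Aim for 100 cell equivalents per founder at baseline, roughly 13 µg if diploid.

If the overlap holds, you could say, "The same lineages were enriched across replicate treatments more often than their abundance predicts, consistent with a heritable state present before treatment." You can't distinguish mutations from epigenetic states, or cells already resistant from cells primed to adapt. That needs isolation and testing of those lineages from untreated cells, plus a drug holiday and rechallenge of the survivors.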